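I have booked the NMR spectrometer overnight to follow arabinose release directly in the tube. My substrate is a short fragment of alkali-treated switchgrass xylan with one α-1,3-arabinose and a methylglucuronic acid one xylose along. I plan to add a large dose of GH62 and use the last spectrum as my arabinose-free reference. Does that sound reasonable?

Your last spectrum may still show starting material. Glucuronic acid or arabinose on the adjacent xylose can stop GH62 despite the correct linkage, a large dose and a long run. Prepare a second tube with GH51, which can remove arabinose in that setting, and confirm GH62 activity on an isolated-arabinose substrate. Accept a reference only when the bound arabinose signals in the undigested spectrum have disappeared. Evidence is limited and reports conflict, so try both enzymes on isolated and crowded standards before your booking.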